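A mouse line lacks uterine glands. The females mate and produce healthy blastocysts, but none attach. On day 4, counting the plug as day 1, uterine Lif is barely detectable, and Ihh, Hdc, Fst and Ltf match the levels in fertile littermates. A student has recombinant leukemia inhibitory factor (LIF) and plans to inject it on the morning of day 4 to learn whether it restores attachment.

**1. When can a day 4 injection give a misleading failure?**

It can mislead when a gland defect comes with weak progesterone signaling. LIF acts on a primed uterus, and slow priming can postpone receptivity until after the dose has cleared. The warning sign is low expression of progesterone targets with high Ltf on day 4, both of which normalize later.

**2. Should this student change the injection day?**

No. The progesterone targets Ihh, Hdc and Fst are already at control levels on day 4, as is the estrogen target Ltf. These uteri are primed on schedule, so the student should replace the missing LIF pulse at its natural time, as planned.

**3. How should the experiment be run and read?**

Give mutants LIF or vehicle intraperitoneally on the morning of day 4. On day 5, inject blue dye intravenously and collect both groups alongside fertile littermates. Count blue bands and confirm attachment by COX2 staining around the embryos. Sites that appear with LIF but not with vehicle show that supplying LIF is enough to restore attachment.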